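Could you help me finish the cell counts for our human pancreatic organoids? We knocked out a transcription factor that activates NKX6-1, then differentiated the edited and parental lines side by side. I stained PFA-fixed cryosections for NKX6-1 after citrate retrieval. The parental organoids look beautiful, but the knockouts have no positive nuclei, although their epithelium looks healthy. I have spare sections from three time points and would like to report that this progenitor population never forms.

Hold that claim for now. You removed an activator of the protein you count by, so surviving progenitors could be too faint to see. Your parental organoids validate the stain only at normal expression.

1. Optimize on knockout sections, using the time point most likely to retain progenitors. Give neighboring sections citrate alone (pH 6, 95°C for 15 minutes, then 20 minutes of cooling), acetone alone (−20°C for 10 minutes, then 10 minutes of air-drying), or citrate followed by acetone. Block afterward, and give each condition a no-primary control.
2. Pick whichever shows specific knockout nuclei most clearly, and restain both lines that way. Acetone is only a candidate here, since its support is thin and comes from mouse PAX7. It can also damage epitopes and fluorescent reporters.
3. Examine independent progenitor and differentiation markers, because the cells may have matured or simply lost NKX6-1.
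4. Report cells per epithelial area separately from nuclear brightness.

Unless you can demonstrate detection somewhere in the knockout, say only that no NKX6-1-positive cells were detected under these conditions.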